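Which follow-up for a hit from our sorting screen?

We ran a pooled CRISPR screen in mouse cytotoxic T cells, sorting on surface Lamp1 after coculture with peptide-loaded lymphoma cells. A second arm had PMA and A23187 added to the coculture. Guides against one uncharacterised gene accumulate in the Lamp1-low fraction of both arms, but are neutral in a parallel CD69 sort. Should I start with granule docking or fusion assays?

Best answer: Start with adhesion. Your drugs bypass proximal TCR signalling, but strong degranulation still needs integrin-mediated contact with a target. Guides that weaken that contact would score in both arms and spare CD69, just like guides that prevent fusion.

Make an individual knockout. Read Lamp1 and CD69 after 90 minutes with medium, drugs, targets, or drugs plus targets, including LFA-1 blockade (10 µg/mL) and an isotype control. Subtract drugs-only Lamp1 from drugs-plus-targets Lamp1. If only this difference shrinks, suspect contact. If the drugs-only response falls, and controls clearly exceed background, suspect secretion.

Next, spin differently labelled T cells and targets together 1:1 at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Divide double-positive events by all T cell events. Also check whether ICAM-1 boosts the response to peptide-MHC on the same bead. Poor pairing or a missing boost calls for ICAM-1 adhesion and DNA tension probe assays. Docking and fusion come once contact proves intact.

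Labs report mixed results on this integrin dependence, so use the blocked wells to verify it in your cells.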